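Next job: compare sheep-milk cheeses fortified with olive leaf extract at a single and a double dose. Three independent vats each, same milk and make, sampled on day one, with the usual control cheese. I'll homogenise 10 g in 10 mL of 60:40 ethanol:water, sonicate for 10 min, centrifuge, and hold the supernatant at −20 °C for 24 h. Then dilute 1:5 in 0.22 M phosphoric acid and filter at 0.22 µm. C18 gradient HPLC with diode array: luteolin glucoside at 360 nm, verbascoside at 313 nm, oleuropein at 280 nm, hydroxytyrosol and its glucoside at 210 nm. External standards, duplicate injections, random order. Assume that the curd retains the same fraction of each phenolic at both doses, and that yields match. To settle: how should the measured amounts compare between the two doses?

The detail that stands out is reading hydroxytyrosol and its glucoside at 210 nm. Peptides and many other cheese constituents absorb there, and these two polar analytes elute early, where matrix peaks tend to gather. A co-eluting peak would add a constant amount at both doses and pull the ratio below two. For example, a background equal to a quarter of the single-dose signal would give 2.25/1.25, or 1.8.

To mislead me, though, that background would have to be both substantial and unrecognised. Day-one cheese has undergone little proteolysis, while the ethanol, centrifugation and cold hold remove much of the protein and fat. The control cheese will show whatever remains at those retention times, and since the milk and make are the same, I can subtract it. The diode array also records the hydroxytyrosol band near 280 nm in the same run. The wavelength is therefore no reason to expect a different answer.

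The rest of the preparation treats both doses alike. Water in the cheese enlarges the extract volume, and a single extraction will leave some analyte behind, but these are proportional effects that cancel in the ratio. At fortification levels the phenolics should be well below their solubility limits, and random injection order keeps instrument drift from tracking dose.

With equal fractional retention and equal yields, the double-dose cheese should contain about twice as much of each compound per gram: luteolin glucoside, verbascoside, oleuropein, hydroxytyrosol and hydroxytyrosol glucoside. Their relative proportions should stay the same, and the control should contain little or none. I'll average the duplicate injections, treat the three vats per dose as the replicates, and report each control-corrected ratio with its confidence interval, expecting values near 2.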